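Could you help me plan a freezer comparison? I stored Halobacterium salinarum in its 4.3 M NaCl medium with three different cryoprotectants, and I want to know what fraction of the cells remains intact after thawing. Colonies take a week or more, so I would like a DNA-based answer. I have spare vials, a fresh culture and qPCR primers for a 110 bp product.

Use propidium monoazide (PMA), which blocks amplification from leaky cells, but strip the S-layer and replace your primers. Brine weakens PMA, and the S-layer apparently impedes its entry. Expect dead-cell suppression above ten cycles with the full procedure, but only about six without EDTA or three with your short product.

1. Gently resuspend pellets in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Cells tolerate this, whereas plain dilution risks lysis.
2. Add EDTA to 5 mM. After ten minutes, confirm that live rods have rounded.
3. Halve each suspension and give one half 50 µM PMA.
4. Keep both dark for ten minutes, then illuminate at 470 nm for 40 minutes, shaking on ice.
5. Lyse tenfold in water and amplify about 580 bp.

With ΔCt as treated minus untreated Ct, the intact fraction is approximately 2^−(ΔCt − live ΔCt). Fresh cells should shift negligibly, and killed cells (70°C, ten minutes) at least ten cycles. Thawed survivors might be more fragile, so plate aliquots before changing buffer as a check.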